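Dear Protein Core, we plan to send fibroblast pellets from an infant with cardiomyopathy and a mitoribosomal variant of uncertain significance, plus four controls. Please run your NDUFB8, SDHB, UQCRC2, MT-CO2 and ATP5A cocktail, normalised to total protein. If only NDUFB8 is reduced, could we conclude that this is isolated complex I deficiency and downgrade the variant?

Dear colleague,

"Isolated" would mean that the other complexes work, when we would have seen just one ingredient of each. Evidence that stops short of the final function tends to overstate it. For example, DNA can stay attached to the ring protein cohesin through cold salt washes without ever completing loading.

Here the weak link is MT-CO2. Although mtDNA-encoded, it can hold at control levels in severe mitoribosomal disease while complex IV is deficient. This is known from very few patients, but you could miss a combined deficiency and dismiss its cause.

Please send additional pellets for respiratory chain enzyme assays, and let us probe a second membrane for nuclear-encoded COX4. We would report complex IV as unaffected only with normal activity and several normal subunits. Preserved MT-CO2 is no reason to downgrade the variant.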